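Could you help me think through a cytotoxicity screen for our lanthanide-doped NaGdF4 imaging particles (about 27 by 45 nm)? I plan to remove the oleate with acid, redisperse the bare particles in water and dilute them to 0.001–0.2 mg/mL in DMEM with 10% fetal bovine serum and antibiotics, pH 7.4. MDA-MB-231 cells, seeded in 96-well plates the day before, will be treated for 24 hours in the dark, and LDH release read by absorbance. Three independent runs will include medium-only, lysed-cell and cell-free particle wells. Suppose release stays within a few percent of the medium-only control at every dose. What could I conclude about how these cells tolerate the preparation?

I first wonder whether the stripped particles could hide damage by adsorbing released LDH, since removing oleate exposes lanthanide sites that bind proteins. At roughly 30 square metres per gram, the top dose could hold perhaps 10–20 µg of protein per mL. The serum supplies about 4,000 µg per mL and arrives first, so LDH would need an exceptional preference for that coated surface to disappear. Dissolved gadolinium is also an unlikely inhibitor, because phosphate and serum keep its free concentration very low. Adding particles to cell lysate for 24 hours would check both, which particle-only wells cannot fully do.

That phosphate has another effect, though. It binds the bare surface and, with the medium's salt, encourages aggregation and some conversion to gadolinium phosphate. Settling would generally increase contact with adherent cells, so it is unlikely to create false reassurance, although it changes the delivered dose. Aggregates also scatter light, but reading centrifuged supernatant against the particle blanks handles that. Leftover acid should be negligible after washing and dilution into buffered medium.

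Provided the lysed cells give a strong signal above the serum background, I would conclude that this preparation causes little or no membrane damage in MDA-MB-231 cells over 24 hours in the dark, at nominal doses up to 0.2 mg/mL. That is good short-term tolerance of the particles as they exist in serum-containing medium. It leaves slowed growth, early apoptosis and longer exposures untested.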